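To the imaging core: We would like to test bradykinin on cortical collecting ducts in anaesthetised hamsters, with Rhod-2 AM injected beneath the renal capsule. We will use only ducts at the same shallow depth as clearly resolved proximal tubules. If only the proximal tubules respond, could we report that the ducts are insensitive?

Reply: Light loss with depth is the usual worry, but your matched depths take care of it. However, you would be judging delivery to one compartment by success in another, and poorly reached material drops out unnoticed. Digests of protein aggregated on beads can look excellent while missing many proteins, possibly because the enzyme never reaches them. Your ducts could similarly appear insensitive merely for lack of dye.

In mice, subcapsular Rhod-2 AM hardly labels these ducts, even with export blocked, probably owing to poor access. For hamsters this is only a suspicion. Pilot micropuncture of about 10 µM dye into distal tubules or neighbouring interstitium, and compare duct brightness between routes after 30 minutes. Require a response to local ATP before reporting insensitivity. Also book time for matched baselines and vehicle controls, as flowing mouse ducts can produce threefold peaks unprompted.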